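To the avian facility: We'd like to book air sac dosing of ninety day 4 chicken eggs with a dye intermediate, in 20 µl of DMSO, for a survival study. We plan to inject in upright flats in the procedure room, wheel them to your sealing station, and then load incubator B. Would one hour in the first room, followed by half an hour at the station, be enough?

Your booking splits a procedure so that everything dosed must await a later step. Where a potent liquid rests against delicate cells, such a timetable can itself become a harmful exposure.

The first eggs would stand for about an hour, with their embryos probably floating just beneath the DMSO. Anecdotally, a few minutes is enough to increase mortality. You could lose many controls, and mistake differences in waiting for effects of your chemical.

Please book one continuous session instead, provisionally two hours, and we'll bring the molten paraffin to your bench. Work in a mixed treatment order, sealing each egg and setting it on its side within seconds of injection, before lifting the next. We'll supply horizontal racks for the trolley and the incubator, so that no dosed egg has to stand up again.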